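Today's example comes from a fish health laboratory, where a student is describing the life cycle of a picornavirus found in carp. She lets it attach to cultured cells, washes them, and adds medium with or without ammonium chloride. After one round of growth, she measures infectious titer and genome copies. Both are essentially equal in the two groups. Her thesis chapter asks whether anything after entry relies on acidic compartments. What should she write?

Most of you will say that nothing does, since the drug was there for every step. But cells that have sat in a weak base for hours need not respond like cells that have just met it. A concentration that seems harmless all along can suppress genomes, capsids and infectivity if it lands in the middle of exponential growth. The reason is unsettled, and the evidence is too limited to predict what a carp virus will do.

So she should make the moment of addition her variable. From her own single-cycle curve, she picks five points: just after attachment, before the steep section, within it, where it ends and after it flattens. She fills in any gaps near the steep section, because sensitivity can pass within a sixth of a cycle. Each point gets its own culture and matched control, with one common harvest.

She then graphs log10(treated/control) for titer and genomes. A trough reveals a drug-sensitive period. Values near zero throughout, with vesicles shown to be neutralized, support independence. Today she can write only that continuous treatment left the yield unchanged.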